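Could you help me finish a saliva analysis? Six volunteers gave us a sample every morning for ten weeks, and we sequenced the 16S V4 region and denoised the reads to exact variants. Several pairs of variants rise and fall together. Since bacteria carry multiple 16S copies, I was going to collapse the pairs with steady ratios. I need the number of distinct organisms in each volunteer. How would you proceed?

Hold off on collapsing them until you have looked in whole genomes. Two species sharing a niche can keep a ratio steady to within counting noise. Copies from one cell can show a slowly wandering ratio when strains carrying different proportions of them turn over.

Shortlist pairs that correlate within a volunteer in both counts and proportions. Classify each sequence against the Human Oral Microbiome Database and calculate the pair's identity. Then comes the deciding step: BLAST both against genomes of both assigned taxa and their near relatives, keeping each variant's best full-length hit per genome.

Collapse a tightly covarying pair when one genome holds exact matches at separate loci. Count two organisms when each fits its own taxon and misses the other's genomes by far more than their copies differ, usually about 1% or less. For close variants never found together, give both totals.

Check merges against the genome's copy ratio, and look for mornings when either variant is abundant alone. This approach has unknown error rates, so sequence a volunteer's isolates for any crucial call.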